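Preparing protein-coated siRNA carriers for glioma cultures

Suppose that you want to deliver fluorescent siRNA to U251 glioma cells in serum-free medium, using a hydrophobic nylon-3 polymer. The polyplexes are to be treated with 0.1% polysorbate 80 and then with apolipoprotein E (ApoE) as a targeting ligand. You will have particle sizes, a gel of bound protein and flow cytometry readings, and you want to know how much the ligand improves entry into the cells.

Omit the polysorbate. Although it is a standard anchor for ApoE on solid nanoparticles, this precoat reduces the uptake of these polyplexes to that of free siRNA. It also strengthens the ApoE band, so the gel favors the preparation that fails.

Combine polymer and siRNA in 10 mM HEPES, pH 7.2, at five protonatable amines per phosphate. After 30 minutes, add ApoE directly to 12.5 µg/mL and leave the mixture for one hour at room temperature. Give each well of a 24-well plate polyplexes containing 50 pmol of labelled siRNA for 24 hours without serum. Include wells with uncoated polyplexes and wells with free siRNA. Quench with trypan blue before cytometry, since nylon-3 polyplexes on the cell surface inflate the reading.

Expect direct coating to add roughly 70% to uptake. Next, measure knockdown against scrambled siRNA. Uncoated nylon-3 removes about a third of the target mRNA, and the further gain from ApoE is less certain. If silencing is your goal, retain ApoE only when it silences better than the uncoated preparation.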